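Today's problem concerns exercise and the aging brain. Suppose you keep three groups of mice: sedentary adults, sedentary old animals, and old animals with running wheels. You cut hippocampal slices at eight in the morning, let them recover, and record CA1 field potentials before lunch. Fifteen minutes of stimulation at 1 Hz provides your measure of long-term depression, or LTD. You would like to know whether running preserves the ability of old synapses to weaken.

Your most important decision is when to deliver that train, and before lunch is too soon. A slice can give a beautiful baseline hours before it can express its full LTD. In rats, expect almost none during the first three hours, and expect old tissue to lag behind adult tissue until roughly six. So identical schedules can give you an age deficit that would be gone by afternoon. If running changed that lag, you could mistake it for preserved capacity.

Here is what you do. Call dissection time zero. Keep the slices at 28–30°C for five hours or more in carbogenated solution made with 124 mM NaCl, 3.5 mM KCl, 2.5 mM CaCl₂, 1.5 mM MgSO₄, 26.2 mM NaHCO₃, 1.2 mM NaH₂PO₄ and 11 mM glucose. Keep calcium over magnesium above 1.5, because equal amounts make LTD later and smaller.

Next, submerge a slice in the same solution at 25–28°C. Give it at least ten minutes to stabilize and ten more for baseline. Begin your 900 pulses between one and three o'clock, which is 5–7 hours after dissection. You will manage about two slices per rig, so share the slots evenly among groups. Divide the slope 30–40 minutes after the train by the baseline slope, subtract that from one, and multiply by 100.

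Can you trust those hours in mice? You must check, because they come from male rats in a single laboratory. Run a pilot, graph LTD against time since dissection, and choose a stretch where all three curves are flat. Test the group-by-time interaction, nesting slices within mice, and verify that 80 µM D-APV blocks the depression there.

If old slices lag early, try 100 µM D-serine in separate slices. A rescue suggests weak activation of the NMDA receptor's co-agonist site. Don't add it routinely, since old slices can then overshoot adults later on.

Finally, waiting could hide a deficit that matters in the living animal, so show the 3–5 and 5–7 hour results separately.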